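A reaction can outlive the step that was supposed to end it. SpyCatcher and SpyTag, two proteins that bond permanently, can apparently go on joining in storage even after boiling in detergent, possibly because SpyCatcher refolds. A delayed gel then overstates coupling, because unused partners were left together.

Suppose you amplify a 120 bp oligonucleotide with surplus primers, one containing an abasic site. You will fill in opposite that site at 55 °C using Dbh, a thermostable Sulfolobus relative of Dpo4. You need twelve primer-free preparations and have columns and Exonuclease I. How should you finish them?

Unused reactants will still share a tube when the job ends, and can keep forming products afterwards.

| Protein coupling | DNA preparation |
|---|---|
| Unjoined partners | Primers, dNTPs and Dbh |
| Storage | Digestion at 37 °C |
| Extra conjugate | Suspected primer dimers |

Your supposedly pure DNA could therefore contain short duplexes. Dpo4 is known to extend leftover primers that pair at 37 °C, making dimers that Exonuclease I cannot remove. For Dbh this is a suspicion, and working promptly may not help, since the digestion itself supplies the wait.

Column-purify immediately after fill-in to remove polymerase and dNTPs, restore magnesium-containing buffer, and then digest. Test Dbh by comparing this route with direct digestion on a native gel. Otherwise, reserve direct addition for PCRs whose primers are undetectable.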